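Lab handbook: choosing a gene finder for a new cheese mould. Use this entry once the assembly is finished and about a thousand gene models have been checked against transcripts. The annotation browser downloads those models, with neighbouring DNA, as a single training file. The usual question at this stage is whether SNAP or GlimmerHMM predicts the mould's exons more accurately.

A quick comparison could reject SNAP merely because the file's flanks suit it poorly.

1. Hold out tuning genes and a test chromosome, because scoring training genes flatters models.
2. Export the rest with 250-, 500- and 1,000-base flanks, since length can matter as much as gene count.
3. Train both programs on each. Long flanks can cost SNAP around ten exon points while sparing GlimmerHMM.
4. Pick each program's length from its tuning scores, since moulds may behave differently.
5. Compare the winners once on the test chromosome, keeping that verdict independent.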